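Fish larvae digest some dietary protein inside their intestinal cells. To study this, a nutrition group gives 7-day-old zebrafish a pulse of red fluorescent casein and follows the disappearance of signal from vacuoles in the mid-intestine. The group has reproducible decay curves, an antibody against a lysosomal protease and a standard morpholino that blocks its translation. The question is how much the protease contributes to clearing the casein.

The customary route is egg injection, but its effect has mostly faded after a week. Gavage or a cell-penetrating conjugate then seems necessary, since ordinary morpholinos are expected to remain trapped in endosomes. In the specialized mid-intestinal enterocytes, however, pinocytosis brings in enough oligo for a useful amount to reach its target. Immersion is therefore sufficient for partial knockdown.

Dilute the untagged morpholino to 20 µM in fish water, or 20 nmol per millilitre. Add larvae on day 6, give the casein 24 hours later, and keep the oligo present during both pulse and chase. If the protease is stable, allow about 48 hours of exposure. Treat siblings identically with a control oligo.

Measure casein decay and protease staining within the uptake segment, since unaffected tissue would hide the change in a whole-larva extract. Check that intake and transit are unchanged, and repeat with an independent oligo. The method has been tested on few targets, so run a concentration series that includes 20 µM. Normal clearance may simply reflect residual enzyme.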